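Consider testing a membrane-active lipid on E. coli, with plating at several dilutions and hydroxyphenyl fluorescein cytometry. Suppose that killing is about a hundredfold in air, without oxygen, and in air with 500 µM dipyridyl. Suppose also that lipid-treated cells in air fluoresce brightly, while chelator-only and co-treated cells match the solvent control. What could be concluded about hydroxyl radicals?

A detection floor might seem to explain the equal counts, but hundredfold killing leaves plenty of colonies across the dilutions. The argument does rest on an inhibitor's failure to protect, which misleads if stressed cells escape the inhibition. Dipyridyl, though harmless alone, can even increase radical signal, DNA damage and killing with membrane-active compounds. Laboratories differ on this, so look at the co-treated cells.

Here their signal is at baseline. The unsuppressed radical signal that would undermine the test is absent, and the oxygen-free result agrees. The ordinary reading therefore stands, with no further controls: report that hydroxyl radicals are probably not required for this lipid to kill under these conditions.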